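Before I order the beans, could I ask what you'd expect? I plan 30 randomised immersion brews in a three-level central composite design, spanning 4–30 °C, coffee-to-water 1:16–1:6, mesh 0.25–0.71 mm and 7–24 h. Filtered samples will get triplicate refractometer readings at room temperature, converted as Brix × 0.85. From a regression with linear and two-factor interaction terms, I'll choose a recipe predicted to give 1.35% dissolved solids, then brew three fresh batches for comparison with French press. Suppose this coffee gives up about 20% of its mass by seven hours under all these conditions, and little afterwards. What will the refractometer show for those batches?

With extraction fixed near 20%, strength depends almost entirely on ratio: about 3.23% at 1:6, 1.79% at 1:11 and 1.23% at 1:16. That relationship is curved, so omitting quadratic terms could misplace the recipe. Assuming a usual face-centred layout coded as water per coffee, the fitted line passes through roughly 2.05% at 1:11 and falls 0.20 points per ratio unit. It reaches 1.35% near 1:14.5, where the true value is about 1.36%. The line fits poorly at the centre but crosses the curve almost at the target. Coding as coffee per water is nearly linear anyway.

The materials add little error. Grounds and filter paper retain liquid, reducing volume far more than concentration. Paper also removes oil and fines that blur readings, although a wet filter slightly dilutes a small sample. Evaporation or condensation would have to alter the water by about 4% to shift the result by 0.05 points, which is unlikely in covered vessels. Room-temperature reading removes the thermal bias, and the 0.85 factor applies equally to fitting and confirmation.

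The three batches should therefore read about 1.6 °Brix, or roughly 1.3–1.4% dissolved solids, from a recipe near 1:14.5 to 1:15. Temperature, grind and time should matter little.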